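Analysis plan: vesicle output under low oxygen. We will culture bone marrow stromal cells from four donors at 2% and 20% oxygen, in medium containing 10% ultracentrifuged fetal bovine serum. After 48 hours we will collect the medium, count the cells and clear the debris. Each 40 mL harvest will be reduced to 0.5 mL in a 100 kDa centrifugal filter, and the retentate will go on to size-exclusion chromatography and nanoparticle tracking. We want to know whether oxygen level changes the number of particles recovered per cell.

The filtration step needs no amendment. A 100 kDa membrane causes trouble when serum is passed through it and the filtrate is fed to cells. Most of the serum protein stays behind with the particles, and stem cells given that filtrate can grow slowly and yield fewer particles. In this design, however, the membrane is used after harvest, and the retained fraction is the product. No cell has to grow in the filtrate. The protein that concentrates alongside the vesicles will be largely separated from them on the column.

Cell-free medium will be incubated at each oxygen level and processed identically, with the same filter type, starting volume and column fractions. For each sample, we will multiply particle concentration by the pooled fraction volume, subtract the total in the matching blank and divide by the number of cells at harvest. We will compare oxygen levels within donors and report the geometric mean ratio with its 95% confidence interval.

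All harvests and blanks will be concentrated on the 100 kDa units as proposed.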